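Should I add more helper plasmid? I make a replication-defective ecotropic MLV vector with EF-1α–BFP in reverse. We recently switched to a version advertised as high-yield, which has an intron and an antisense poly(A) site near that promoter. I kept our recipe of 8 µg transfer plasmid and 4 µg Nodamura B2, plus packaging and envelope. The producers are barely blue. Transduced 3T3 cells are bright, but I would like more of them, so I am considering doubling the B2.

Go the other way and drop it. Your dim producers and bright targets suggest that the insert works: it cuts off the BFP transcript during production, then gets spliced from the genome. That prevents the double-stranded RNA you were using B2 to counter. In this setting B2 can reduce output, perhaps by binding the genome and interfering with packaging, although that explanation is speculative.

There is little evidence on how large the loss is, so set up at least three pairs of dishes. Give one of each pair your present recipe, and replace the other's 4 µg of B2 with empty plasmid. Change nothing else. Count wells with less than 20% blue cells, then divide the product of positive fraction and seeded cell number by the mL of supernatant used.

Without B2, around one to a few million TU/mL is a reasonable hope. If you fall well short, look for backbone splice sites bracketing the packaging signal, and check target brightness against your old vector.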